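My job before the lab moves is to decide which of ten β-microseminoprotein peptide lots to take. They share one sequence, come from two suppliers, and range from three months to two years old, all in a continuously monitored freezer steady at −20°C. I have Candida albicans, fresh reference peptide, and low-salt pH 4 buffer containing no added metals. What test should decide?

Accidental warming would be anyone's first thought, but the steady freezer rules it out. The weak point is that I know the ingredients of my buffer much better than I know what is attached to my samples. Leaving an inhibitor out of a solution does nothing about any that a reagent already holds. With these peptides that would probably be trace calcium, and a simple comparison with buffer could have me abandon usable lots.

Storage can leave them apparently dead even at pH 4, and EDTA can recover their killing, so every lot gets a chance with it. I'll set up 25 µM peptide with and without 25 µM EDTA, mixed before the cells go in, plus shared buffer-only and EDTA-only controls. After four hours at 37°C I'll plate the replicates and score each treatment against its own control, taking the pass mark from the fresh reference.

Lots that pass either way come with us, marked if they need EDTA. I'll discard only those that fail repeatedly, even with twofold EDTA, while the reference with EDTA kills and the matching EDTA control doesn't.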